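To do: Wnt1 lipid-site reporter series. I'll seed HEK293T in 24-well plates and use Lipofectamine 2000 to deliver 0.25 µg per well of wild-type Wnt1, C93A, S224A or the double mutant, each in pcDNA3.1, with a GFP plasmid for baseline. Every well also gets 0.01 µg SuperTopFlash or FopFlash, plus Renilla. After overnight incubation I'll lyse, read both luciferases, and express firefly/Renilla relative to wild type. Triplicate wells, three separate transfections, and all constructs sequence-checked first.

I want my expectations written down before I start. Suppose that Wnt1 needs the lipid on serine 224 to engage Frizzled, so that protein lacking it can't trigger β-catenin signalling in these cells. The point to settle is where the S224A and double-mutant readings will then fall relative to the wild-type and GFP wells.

Both S224A and the double mutant lack the serine that carries the lipid, so on your premise neither can activate Frizzled, whatever happens at C93. The question is whether anything else could move their readings away from baseline.

The mutants might accumulate or be secreted at different levels from wild type. That could affect how you interpret a partial C93A response, but it cannot change this prediction, because more or less of an inactive ligand still gives no activation. Protein levels would matter if you later argued backwards from a flat reading to a specific defect in Frizzled binding, since failed secretion would look the same.

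An overexpressed mutant could also interfere with endogenous Wnt production and pull the signal below GFP. However, HEK293T cells have little basal Wnt signalling, so any dip should be tiny compared with the wild-type induction. SuperTopFlash is sensitive enough that 0.01 µg and an overnight incubation should give you a clear window.

I would write down that S224A and the double mutant will both sit at about the GFP level, far below wild type and indistinguishable from each other. Their normalized values will be roughly the reciprocal of the wild-type fold induction, so a 50-fold induction, for example, would put both mutants and GFP near 0.02. FopFlash should stay low and essentially flat throughout.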